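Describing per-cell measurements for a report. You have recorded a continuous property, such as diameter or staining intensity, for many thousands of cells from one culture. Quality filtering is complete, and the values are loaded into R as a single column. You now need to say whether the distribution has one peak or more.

The usual move is to call `vioplot` and count bulges. Its defaults can show just one for two equal groups roughly 2.5 within-group standard deviations apart. A huge sample does not protect you.

**Likely cause:** The curve is oversmoothed. With group spread σ and Gaussian bandwidth h, two equal peaks survive only beyond a separation of 2√(σ² + h²). Your software's h may differ from the textbook value.

**Remedy:**

1. Run `diptest::dip.test(x)`, first checking that the values are not heavily rounded. Give a small p-value more weight than a smooth outline.
2. Redraw with `DataVisualizations::MDplot` and ggplot2's `geom_violin`. Look for peaks they share, and distrust minor wiggles.
3. Simulate your sample size as one group and as two groups 2 to 3 standard deviations apart. Plot these identically and test about 100 datasets per setting. Do this because detection limits vary with software version, sample size and group balance.

**If nothing appears:** Report "no evidence of multimodality", the functions used and the gap you could have detected. Closely overlapping populations remain possible.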